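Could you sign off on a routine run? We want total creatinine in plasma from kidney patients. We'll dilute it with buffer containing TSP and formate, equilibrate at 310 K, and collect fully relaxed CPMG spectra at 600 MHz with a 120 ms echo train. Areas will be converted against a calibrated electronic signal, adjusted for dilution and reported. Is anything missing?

Many reviewers would object that TSP sticks to albumin, but you aren't using it as your concentration reference. The analyte, however, also sits among large molecules throughout the echo train. Whenever a small species binds and unbinds rapidly, its signal fades sooner, costing area and adding width in a linked way.

Creatinine does this with plasma protein, to an extent that varies among patients. Your report would run unevenly low and understate their impairment.

Add a step that estimates each total from the excess width. Measure half-height widths of creatinine and formate in every sample and in a well-shimmed protein-free standard with identical buffer, temperature and apodization. Creatinine's gain in width, less formate's gain, is the broadening due to binding, because formate responds to shimming but doesn't bind. At 600 MHz and 80 ms, multiply the visible concentration by about 1 + 0.567 × that broadening in Hz.

That coefficient is empirical and can't be carried over to 120 ms, so the simplest course is to shorten your train to 80 ms. If you must keep it, titrate albumin from 0 to 18 g/L into about 6 mM TSP with formate. Regress the ratio of protein-free to observed TSP area against shim-corrected broadening, and read each patient's factor from that line.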